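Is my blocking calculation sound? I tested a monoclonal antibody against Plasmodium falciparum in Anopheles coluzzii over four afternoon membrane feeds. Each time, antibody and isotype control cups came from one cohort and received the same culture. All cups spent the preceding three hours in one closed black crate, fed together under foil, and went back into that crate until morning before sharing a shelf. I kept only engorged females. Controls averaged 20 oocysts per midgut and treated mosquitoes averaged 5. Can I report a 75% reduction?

The usual approach is to compare treated mosquitoes directly with controls fed at the same time, and its flaw is that it can credit the antibody with a difference caused by light. Anopheles coluzzii kept dark from a few hours before feeding until the next morning tend to become infected more often and carry more oocysts, even with similar meal sizes. If controls are dark and treated cups are lit, false blocking can appear despite simultaneous feeding and selection of engorged females.

Your cups, however, shared one crate before and after the meal, and all fed under foil. Lighting was the same for both groups, so the direct comparison is right.

Your reduction in intensity is 100 × (1 − 5/20) = 75%. For a confidence interval, fit a negative binomial model with treatment fixed and feed and cup random. Analyse prevalence with a binomial model too, and inspect the effect within each feed. Report control prevalence and intensity alongside the efficacy. You need no lighting correction or extra feeds.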